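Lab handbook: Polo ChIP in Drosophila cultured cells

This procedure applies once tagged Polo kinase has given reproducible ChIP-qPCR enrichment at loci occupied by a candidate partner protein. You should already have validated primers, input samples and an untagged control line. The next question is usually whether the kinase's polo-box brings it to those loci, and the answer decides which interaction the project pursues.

1. Build both a phosphate-pincer mutant and a peptide-cleft mutant. Find the positions by alignment with yeast Cdc5 H641A/K643M and W517F/V518A/L530A, respectively. This choice matters most, because at yeast cohesin sites the pincer allele leaves half or more of a signal that depends almost wholly on docking. That evidence covers one kinase and one partner, so compare both alleles in fly cells.

2. Express each near native levels, and deplete endogenous Polo only shortly before the experiment, because a cleft mutant may not support division.

3. Match cell-cycle stage and protein abundance, since either can alter enrichment. Cleft substitutions may also disturb folding.

4. At several loci, calculate (mutant − untagged)/(wild type − untagged) from ChIP/input values, so that background is not counted as retained binding.

5. Judge dependence by the cleft allele. Signal left by the pincer allele alone does not establish another pathway.

6. Change the partner's candidate priming serines and threonines to alanine in groups, including non-Cdk sites, and verify that it still binds chromatin. This tests docking without altering Polo.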